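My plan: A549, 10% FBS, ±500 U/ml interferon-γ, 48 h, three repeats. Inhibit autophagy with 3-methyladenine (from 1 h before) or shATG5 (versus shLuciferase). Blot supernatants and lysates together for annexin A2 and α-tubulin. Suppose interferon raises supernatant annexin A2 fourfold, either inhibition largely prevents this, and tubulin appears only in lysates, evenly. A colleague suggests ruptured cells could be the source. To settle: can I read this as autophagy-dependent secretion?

Rupture is worth considering, since annexin A2 is abundant inside these cells and 48 h of interferon-γ can kill some of them. To explain a fourfold rise, though, lysis would have to supply about three quarters of the annexin A2 in the treated medium. Burst cells spill their contents indiscriminately, so α-tubulin, which is also abundant and has a large soluble pool, should come out with it. On the same blot, tubulin is readily detected in the lysates and absent from every supernatant. The even lysate bands also fit with intact cultures, although the empty supernatant lanes are the stronger evidence.

The inhibition results point the same way. If 3-methyladenine or the knockdown were damaging cells, supernatant annexin A2 would rise, yet it falls. They could conceivably be protecting cells from interferon-induced rupture, but then tubulin should appear in the medium with interferon alone and fade with inhibition, and it never appears at all. Rupture is therefore too minor to account for the result.

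That leaves selective release, reduced by two interventions that work differently: 3-methyladenine inhibits the PI3K activity needed to initiate autophagy, while shATG5, controlled by shLuciferase, impairs autophagosome formation. Their agreement across three repeats makes a side effect of either an unlikely explanation.

Yes, I can read this as interferon-γ-induced, autophagy-dependent secretion of annexin A2.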